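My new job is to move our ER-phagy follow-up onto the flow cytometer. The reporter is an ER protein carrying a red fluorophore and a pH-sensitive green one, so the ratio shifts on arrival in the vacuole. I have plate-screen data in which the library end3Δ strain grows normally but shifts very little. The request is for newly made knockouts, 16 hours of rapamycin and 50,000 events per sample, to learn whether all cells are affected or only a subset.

Data from a library strain describe whichever descendants grew best through years of handling. When the deletion is harmful, those often carry suppressors. Normal growth is unexpected without End3, so I cannot use this strain to predict survival. Fresh end3Δ cells die in large numbers during 16 hours of rapamycin. Dead cells lose their pH gradients and could look like the very subpopulation I am seeking. Gating them out would leave selected survivors, however many events I collected.

First, I will spot the library strain, its parent and new knockouts at permissive and high temperatures. Heat sensitivity in the new ones alone would point to suppression, though it would not identify a mutation.

Second, I will run a viability dye early and late in treatment. The evidence for death is qualitative, and I need my own fraction. Only good survival would justify the requested endpoint.

Third, and without waiting, I will put auxin-inducible degrons on End3 and Pan1 in a TIR1 strain. I will give 250 µM auxin for 90 minutes, blot for both proteins, and add 200 ng/mL rapamycin. Solvent-only samples and auxin-treated cells lacking degrons will run alongside.

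Fourth, I will stop at three hours, since acute removal does not guarantee overnight survival. ER delivery is slow and may barely register on the cytometer by then, so I need a microscope too. The share of Atg11 puncta colocalizing with Atg40 should roughly triple from time zero in controls and rise less if this step is impaired.

Fifth, I will save overnight cytometry for myo5Δ, which tolerates it. A companion cleavage blot will give free GFP over free plus fused GFP, relative to wild type.

Last, I will check Pho8Δ60 activity to exclude a general autophagy failure.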